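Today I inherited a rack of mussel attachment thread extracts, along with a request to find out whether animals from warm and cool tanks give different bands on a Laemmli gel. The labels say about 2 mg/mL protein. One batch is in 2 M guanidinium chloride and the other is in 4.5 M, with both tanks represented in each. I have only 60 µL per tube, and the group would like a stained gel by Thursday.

My instinct is to precipitate the protein first, since guanidinium throws SDS out of solution. But that means handling tiny pellets, and direct loading should work if I clear the wells partway through. Enough protein probably moves into the gel early, leaving the solid behind.

I need neighboring lanes at the same salt level, about 3 M. Each weaker tube therefore gets 12 µL of 8 M stock, and each stronger one gets 30 µL of water. That leaves about 1.7 and 1.3 mg/mL protein, which I must allow for when loading.

I will boil 20 µL with 5 µL of 5× Laemmli buffer, load straight away, and start at 80 V. I need to see two things before intervening: solid in the wells and blue dye within the stacking gel. Then I will cut the power, wash out the wells, refill the gel compartment with fresh buffer, and finish normally.

Support for this is slim, so I will include widely spaced standards with and without guanidinium. If bands are faint, I will check the input and flush slightly later. Ethanol precipitation remains my fallback.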